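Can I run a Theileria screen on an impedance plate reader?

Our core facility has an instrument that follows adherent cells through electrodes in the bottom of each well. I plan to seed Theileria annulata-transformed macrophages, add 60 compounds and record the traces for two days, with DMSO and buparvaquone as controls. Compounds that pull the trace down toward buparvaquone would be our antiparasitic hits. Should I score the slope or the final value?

Best answer: Your electrodes sense macrophages covering the well, while the organism you want to hit lives inside them. A compound can lower Theileria load about as far as buparvaquone does and leave the macrophages multiplying normally for days. Both the slope and the final value could then match DMSO. Your positive control won't warn you, because buparvaquone lowers host growth and parasite load together.

Set up an imaging plate containing all 60 compounds, whatever their traces look like. Treat at 10 µM for 48 hours, alongside DMSO and 50 ng/mL buparvaquone. Stain DNA with DAPI and parasite nuclei with anti-H3K18me1, then image 30 fields per condition. Count host cells and parasite nuclei, and compare nuclei per cell with the DMSO value. If buparvaquone fails to lower that number, repeat the run.

This costs microscope time and won't tell you whether the remaining parasites are alive, but it picks up reductions that leave the host undisturbed. Keep the traces as a record of host behavior, and choose your hits by the fall in parasite nuclei per cell.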